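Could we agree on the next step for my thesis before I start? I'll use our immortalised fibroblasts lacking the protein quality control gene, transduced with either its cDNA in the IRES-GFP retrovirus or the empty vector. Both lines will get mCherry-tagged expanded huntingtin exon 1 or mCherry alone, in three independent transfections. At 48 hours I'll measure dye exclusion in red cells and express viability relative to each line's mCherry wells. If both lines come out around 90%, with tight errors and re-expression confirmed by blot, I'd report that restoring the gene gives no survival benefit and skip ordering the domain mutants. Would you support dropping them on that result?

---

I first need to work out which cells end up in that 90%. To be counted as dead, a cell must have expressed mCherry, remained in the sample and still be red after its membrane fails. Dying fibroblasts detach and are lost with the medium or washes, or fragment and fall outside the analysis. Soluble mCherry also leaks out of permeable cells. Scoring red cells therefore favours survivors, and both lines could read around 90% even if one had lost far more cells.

Collecting floating cells reduces that bias. But even with perfect recovery, what is this 90% of?

Dividing by mCherry is fine if both lines tolerate it. Your knockout lacks a quality control gene and already makes GFP, so another overexpressed protein might itself kill it. Suppose mCherry leaves 50% of knockout cells alive and huntingtin 45%, while the restored line gives 90% and 81%. Both ratios are 90%, although the gene nearly doubles survival. Tight errors and the blot would not reveal that, and a short-repeat huntingtin denominator could be just as toxic.

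So I would not drop the mutants on that result. Add wells with transfection reagent but no DNA for each line, scored without the red gate. Express every construct, including mCherry alone, against those wells, and inspect the raw viabilities too.

If mCherry harms the knockout and the cDNA relieves that, you have protection worth mapping with the domain mutants. Skip them only if the lines still match on this comparison.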